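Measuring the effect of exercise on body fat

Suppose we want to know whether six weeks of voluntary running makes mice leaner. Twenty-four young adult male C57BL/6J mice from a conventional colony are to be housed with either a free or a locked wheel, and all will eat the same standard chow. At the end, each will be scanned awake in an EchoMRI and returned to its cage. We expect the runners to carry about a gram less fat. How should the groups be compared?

A body composition scanner estimates fat from the magnetic resonance signal of everything in the tube, including the gut and whatever it holds. Before comparing readings, it is therefore worth asking whether the groups have similar guts.

Germ-free mice are the troublesome case. Their full caecum weighs about 3 g, and their fat readings fall by a variable amount, up to half, after death and caecum removal. Comparisons involving them should rest on fat depots dissected and weighed blind. A caecum enlarged by antibiotics or a minimal microbiota is also a reason to check the scans.

Our runners and controls, however, are conventional animals on the same chow, with ordinary caeca of about 0.5 g. All are measured alive, so neither caecal size nor any shift caused by dissection sets one group apart. There is no need to kill them to answer this question.

Calibrate the instrument as usual, and scan both groups in mixed order at the same time of day. Compare the live fat readings in grams, and report the difference with its confidence interval.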